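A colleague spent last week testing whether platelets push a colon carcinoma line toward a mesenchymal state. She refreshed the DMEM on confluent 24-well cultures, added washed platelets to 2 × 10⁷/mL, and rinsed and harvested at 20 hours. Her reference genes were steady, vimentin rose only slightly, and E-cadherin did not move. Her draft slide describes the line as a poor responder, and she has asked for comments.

The timing and platelet dose are sound, but the label is premature. Her platelets entered medium containing about 1.8 mM calcium, which can mute the response, most likely through activation before cell contact. An identical repeat would share that weakness.

She should rerun the plate with EGTA added directly before the platelets, at 0, 1, 1.5, 2, 2.5 and 3.5 mM. The likeliest optimum is 2 mM, close to the calcium concentration, or 4.8 µL of 100 mM stock in 240 µL total. Past roughly 3 mM, she should expect little induction. This guidance has only slender support, so her own curve must decide.

Every concentration also needs buffer wells and wells with 20 ng/mL TGF-β. The right dose gives the largest platelet effect while disturbing neither control and keeping the monolayer attached.

Unchanged E-cadherin does not settle the matter, since it can accompany a strong vimentin response. She should also show basal vimentin, because abundant starting expression limits the fold rise.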